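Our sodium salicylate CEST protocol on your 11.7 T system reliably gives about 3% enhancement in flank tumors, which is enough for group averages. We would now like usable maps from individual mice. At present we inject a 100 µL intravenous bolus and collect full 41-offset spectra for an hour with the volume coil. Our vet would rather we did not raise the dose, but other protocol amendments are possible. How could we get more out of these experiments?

Your surest gain is to stop collecting full spectra throughout, since most of those offsets say little about salicylate.

1. Cycle through three offsets around +9.6 ppm and their negative partners, with B0 maps before and after. That gives about seven times as many repeats, or up to 2.6 times the SNR per offset.
2. Average ten minutes of baseline and the peak enhancement window identified from your existing data.
3. Add a surface receive coil if available, keeping volume transmission for uniform saturation. Otherwise, use coarser voxels.
4. Compare saturation powers around 5 to 8 µT for 3 seconds.
5. With your vet's approval, try freshly dissolved lysine aspirin at the same molar dose. It becomes salicylate within minutes and can give more kidney contrast, possibly through better delivery. A tumor advantage is unproven, so compare contrast and tolerability in a few mice.

If washout limits averaging, ask your vet about splitting the same dose between a bolus and an infusion. Check the result with a saline run, aiming for voxel noise below 1%.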